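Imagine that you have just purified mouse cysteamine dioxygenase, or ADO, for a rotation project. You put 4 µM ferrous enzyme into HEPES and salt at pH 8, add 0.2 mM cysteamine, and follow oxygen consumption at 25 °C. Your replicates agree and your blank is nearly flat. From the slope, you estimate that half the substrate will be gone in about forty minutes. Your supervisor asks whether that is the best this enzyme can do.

You can probably go about seven times faster by running the reaction in 55% glycerol. Most of us would choose a watery buffer and expect anything syrupy to slow things down. But cysteamine can attach to the iron by its thiolate alone or by its thiolate and amine together, and glycerol appears to favor that second, productive form. A splash does little. Nor will general crowding do the job, because sucrose, PEG-200 and serum albumin all inhibit.

So let us build one milliliter. Pipette 688 microliters of 80% glycerol by volume, less whatever is needed to allow for glycerol in your enzyme stock. Add 40 microliters of 0.5 molar HEPES at pH 8 and 50 microliters of 1 molar sodium chloride. Top up with water, saving room for enzyme and substrate. Leave out reductants and chelators until you have tested them.

Mix thoroughly, let it equilibrate with air at 25 degrees, and maintain gentle aeration, since oxygen transfer is now slower. The enzyme goes in next, and fresh cysteamine starts the clock.

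What should you expect? The rate equals kcat[E][S]/(KM + [S]), counting ferrous enzyme only. You are well below KM, where the half-life is 0.693/((kcat/KM)[E]). Put in roughly 500 per molar per second, and your forty minutes becomes about six. With saturating substrate, expect a smaller gain of two- to threefold.

Now check it. Measure initial rates at your substrate concentration in zero, 40 and 55% glycerol, with and without enzyme, and keep the winner. Confirm by measuring hypotaurine, because oxygen uptake need not mean product. Glycerol affects ionization, so dilute your mass spectrometry samples and calibrate for each percentage.

The evidence here is narrow, and the mechanism is inferred. Do not assume that it extends to other species, peptide substrates or more than 55%. And whenever you compare two ADO rates, match their glycerol.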